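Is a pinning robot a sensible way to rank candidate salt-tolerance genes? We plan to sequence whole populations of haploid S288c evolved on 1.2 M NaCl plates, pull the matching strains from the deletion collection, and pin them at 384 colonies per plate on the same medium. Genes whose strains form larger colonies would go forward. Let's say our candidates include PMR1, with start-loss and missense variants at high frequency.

**Best answer:** The robot is fine, but that array would eliminate PMR1 wrongly. Its deletion is salt-sensitive on your medium in your background, even though evolved start-loss and missense variants confer resistance. Those variants might retain something that deletion removes. More replicates will only make the misleading ranking look firmer.

Change what you pin. Isolate clones carrying the variants from your populations, then write each exact variant into the native locus of the unevolved strain. Include the start loss and at least one missense change. If editing leaves a marker, put the same insertion in your wild-type reference.

Array these beside the ancestor, evolved isolates and deletion, spreading replicates across positions to control for edge effects. Pin onto both unstressed agar and your 1.2 M NaCl agar, and compare each strain's salt growth after allowing for its unstressed growth. Avoid lithium as a substitute, since the deletion and the variants are all resistant to it.

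Advance PMR1 if a rebuilt variant grows like its evolved isolate, however small the deletion's colonies are.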